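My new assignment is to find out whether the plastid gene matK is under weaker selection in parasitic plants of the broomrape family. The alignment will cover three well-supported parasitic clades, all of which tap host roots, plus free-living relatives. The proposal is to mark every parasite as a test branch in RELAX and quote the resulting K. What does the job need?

It needs three more runs. A single K for all parasites can come out above 1, indicating intensification, while one clade is significantly relaxed. Kinship and a common way of life don't guarantee agreement. I'll define the three clades now, test each against the same free-living branches with the other parasites left unassigned, and correct the three p-values. Then I'll set each K beside the overall estimate. If the directions match, I'll quote the overall K. If clades shift significantly in opposite directions, I'll write up matK clade by clade.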